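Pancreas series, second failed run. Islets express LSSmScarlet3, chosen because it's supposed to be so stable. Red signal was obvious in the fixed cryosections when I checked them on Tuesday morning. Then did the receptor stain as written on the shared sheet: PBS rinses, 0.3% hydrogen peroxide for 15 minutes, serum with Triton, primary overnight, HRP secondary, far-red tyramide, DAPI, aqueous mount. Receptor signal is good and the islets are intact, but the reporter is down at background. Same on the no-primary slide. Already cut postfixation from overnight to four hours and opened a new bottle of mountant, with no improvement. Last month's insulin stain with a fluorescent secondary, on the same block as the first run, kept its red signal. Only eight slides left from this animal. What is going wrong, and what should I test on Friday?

The hydrogen peroxide block is very probably destroying the reporter's fluorescence. Even 0.3% for 15 minutes can quench LSSmScarlet3 completely, because its stability to acid and denaturants doesn't protect it from oxidation. The signal survived fixation and sectioning, and the insulin stain shows that it tolerates ordinary immunostaining. Your no-primary slide still received peroxide, so it fits too. The next suspect is the tyramide reaction, which also uses peroxide, though much less. Whether the reporter survives that dose is uncertain, so test it separately.

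Before using any slides, image a failed one beside the old insulin slide with identical settings, using blue excitation and collecting around 600 nm. This excludes a wrong preset. Also check whether the peroxide is diluted in methanol, which can itself kill fluorescence.

On Friday, use one slide with three sections separated by hydrophobic barriers, or two slides if necessary. Photograph the islets first, then give one section PBS for 15 minutes, one your usual peroxide block, and one the tyramide working solution for its usual time. Rinse and reimage the same islets at the same exposure. Loss after peroxide alone identifies the culprit within an hour. If all three stay bright, take one through the remaining protocol, imaging after each step.

If the block is responsible, leave it out, since a weaker or shorter one may still quench. Try the full stain with a short tyramide development, alongside a no-primary section, and check that dim cells survive. Well-perfused pancreas may have little troublesome peroxidase activity, and red cells are usually recognisable. Should background be excessive, or the tyramide solution also dim the reporter, use a bright far-red secondary or, for a scarce receptor, enzyme-free HCR amplification. Don't assume that a commercial blocker is safer, as many contain peroxide.

The safest fallback is to image the reporter and DAPI before staining, run your existing protocol, and align the images using the nuclei. You may also rescue the failed slides with an anti-RFP antibody that recognises mScarlet derivatives, since the protein is probably still there. Choose a different host from the receptor primary, and try that before spending more of the eight.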